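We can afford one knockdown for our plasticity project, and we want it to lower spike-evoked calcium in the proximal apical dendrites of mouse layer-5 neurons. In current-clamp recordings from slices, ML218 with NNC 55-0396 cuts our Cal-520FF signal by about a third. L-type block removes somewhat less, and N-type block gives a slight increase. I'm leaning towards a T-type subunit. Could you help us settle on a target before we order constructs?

Hold the order until you know what each drug does to the dendritic spike. Your T-type mixture can shrink it, so losing a third of the calcium does not establish substantial T-type influx. N-type channels could still be a real source, since blocking them can remove BK potassium channel activation, broaden the spike and let more calcium in elsewhere. These effects are not consistent across laboratories, so establish them in your slices.

1. Image a voltage dye at 20 kHz where you measured calcium, delivering each drug as before. Allow 8–10 cells. Somatic recordings cannot substitute.
2. Compare spike heights and peak-aligned traces. Widening beyond baseline noise within 0.5 ms of the peak suggests tight BK coupling.
3. Block BK with 1 μM iberiotoxin, then add the N-type blocker. Compute 1 − (signal with both)/(signal with iberiotoxin). A switch from increase to decrease supports coupling, in which case an N-type knockdown might raise calcium too.
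4. If the T-type mixture lowers the spike, repeat with a chemically unrelated blocker.

Favour a target whose selective block lowers calcium while leaving the local spike intact.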